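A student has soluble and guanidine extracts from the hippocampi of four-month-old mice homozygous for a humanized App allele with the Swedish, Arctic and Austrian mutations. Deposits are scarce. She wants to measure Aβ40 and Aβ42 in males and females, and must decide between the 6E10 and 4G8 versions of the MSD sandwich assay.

In the linear range, a well's signal is approximately S = B + gfC/D. Here B is background, g is the response per unit of calibrator, C is the true concentration, D is the dilution factor, and f is the response of the sample's peptide relative to calibrator.

Quantification requires S − B to exceed a noise-dependent threshold Q, so the greatest usable dilution is Dmax = gfC/Q.

Arctic lies within the 4G8 epitope and may reduce f. However, g and Q also differ between kits, and f further depends on accessibility and peptide forms. The epitope map therefore cannot rank Dmax. Indeed, 4G8 is reportedly more sensitive in such brains, making it the first choice, though on limited evidence.

To check, she should serially dilute identical pools on both kits, match guanidine in the standards, and choose the larger Dmax with acceptable linearity and spike recovery for each peptide.

The reported concentration is still fC. A shared f cancels in Aβ42/Aβ40 and in male-to-female ratios, whereas finding C requires Arctic peptide standards.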